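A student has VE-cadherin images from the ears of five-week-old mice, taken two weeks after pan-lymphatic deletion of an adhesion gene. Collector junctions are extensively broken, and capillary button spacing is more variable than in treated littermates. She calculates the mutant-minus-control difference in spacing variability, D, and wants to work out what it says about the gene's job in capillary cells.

Measure the same difference after deleting in collectors while sparing capillaries, before assigning a local role. Buttons depend both on their own cells and on the vessels they drain into, whose disruption alone can disorder them within two weeks. Pan-lymphatic deletion changes both inputs, so schematically D = L + C + I, representing local loss, collector damage and their interaction. A positive D therefore allows L to be zero. Spared capillaries feeding comparably damaged collectors estimate C when compared with treated littermates. Isolating L requires capillary deletion with healthy collectors.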